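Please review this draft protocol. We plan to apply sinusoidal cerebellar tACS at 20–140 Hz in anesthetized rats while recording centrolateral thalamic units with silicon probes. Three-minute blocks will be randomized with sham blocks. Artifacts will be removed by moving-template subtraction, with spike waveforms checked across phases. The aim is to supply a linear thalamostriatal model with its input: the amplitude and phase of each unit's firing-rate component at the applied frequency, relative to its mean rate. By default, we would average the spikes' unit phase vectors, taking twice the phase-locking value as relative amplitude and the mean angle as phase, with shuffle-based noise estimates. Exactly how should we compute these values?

Your model needs the first Fourier component of the firing rate divided by its mean. If the rate is r₀[1 + m cos(θ − φ)] and all stimulus phases are sampled equally, the expected spike phase vector has length m/2 and angle φ. Higher harmonics integrate to zero, so this also holds for sharply locked or rectified responses, where m can legitimately approach 2. Your sinusoid samples phase uniformly, and a three-minute block contains at least 3,600 cycles, making incomplete cycles negligible.

Before reaching that average, spikes could be lost or invented by the artifact. Saturation or residual signal at particular phases would mimic modulation, but should also distort waveforms there, which you already check. The moving template can absorb some phase-locked spike signal, although a unit firing millisecond spikes at 10 Hz occupies only about 1% of the trace. Little enters a template averaged over many cycles unless locking is extremely precise, and your waveform comparison would then show the shrinkage.

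Next, spike times become phases. An uncorrected 1 ms offset would rotate the result by about 50° at 140 Hz, so the reference should be the delivered current on the recording clock. Biological delays belong in the answer.

Averaging then discards the spikes' order. Thalamic bursts under anesthesia contribute real firing rate, so their spikes should all count, but they are not independent observations. Finite counts also give a positive amplitude without any modulation, about 0.06 for 900 independent spikes and potentially more with bursts. Your shuffles and sham blocks measure this floor, provided the shuffle keeps bursts together. Shifting a whole train would only rotate its vector, so segments must be shifted independently.

I see little risk of the estimator giving your model the wrong quantity, so go ahead. For each unit and frequency, compute c = (2/N)Σexp(iθₖ), with θ zero at the recorded current's positive peak, and take |c| as relative amplitude and arg(c) as phase lag. Estimate noise by independently rotating the phases of segments a few seconds long.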